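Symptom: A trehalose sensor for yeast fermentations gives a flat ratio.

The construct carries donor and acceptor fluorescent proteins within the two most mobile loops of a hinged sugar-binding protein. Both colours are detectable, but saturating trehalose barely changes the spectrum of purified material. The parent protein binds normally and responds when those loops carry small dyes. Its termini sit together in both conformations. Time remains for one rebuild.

Likely cause: The insertions may hinder folding or closure. Tolerance of dyes does not establish tolerance of whole proteins, so choosing loops with still greater movement may repeat the failure.

Remedy: Restore the uninterrupted binding protein and attach one fluorescent protein to each terminus. Ends that barely separate can give a good signal, probably by changing the angle between the fluorophores.

Make both fluorophore cassettes exchangeable and test every combination of native and circularly permuted forms. Compare complete emission spectra with and without trehalose. Accept reproducible opposing changes in the donor and acceptor peaks, even if binding lowers FRET, and reject intensity changes without that pattern. For the hits, test linkers of three, five and seven residues independently on each side.

Verification: Check that E = 1 − τ(sensor)/τ(donor alone), where τ is donor lifetime, changes reversibly. Titrate trehalose, other sugars and mixtures, then recalibrate inside yeast.

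Limits: Terminal fusion has been compared with insertion too rarely to guarantee success. If the library stays flat, try other exposed loops away from the pocket.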